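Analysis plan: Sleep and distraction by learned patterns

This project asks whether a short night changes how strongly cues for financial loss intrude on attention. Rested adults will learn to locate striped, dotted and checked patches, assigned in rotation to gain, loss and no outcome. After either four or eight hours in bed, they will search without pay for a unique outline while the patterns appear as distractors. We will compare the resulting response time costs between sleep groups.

Losses will be attached to correct responses, and every error or timeout will be worth zero. Correctly reporting the loss pattern will subtract 10¢ with 80% probability and otherwise add 10¢. Gain will have the reverse probabilities, and neutral will never pay. A larger fine for misses would make finding the loss pattern profitable, so an apparent effect of sleep on loss processing could concern reward.

Instructions will mention only that the balance can rise or fall. Responding usually survives this arrangement with colors. Because transfer to patterns is uncertain, a pilot will track accuracy and timeouts for each pattern across blocks.

To prevent unequal learning opportunities, the next target will always be the pattern trailing in correct responses, with ties randomized.

Analysis will first establish gain capture against the trained neutral pattern. We will then contrast gain with loss, compute a Bayes factor for loss against neutral, and compare these contrasts between groups. Null effects will leave suppression unresolved.

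Anyone citing patterns when explaining their earnings will be coded as aware. Loss capture concentrated in these participants will be treated as a sign of intentional withholding.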